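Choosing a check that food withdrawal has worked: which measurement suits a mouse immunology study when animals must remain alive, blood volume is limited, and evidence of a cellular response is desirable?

I'd count circulating Ly6C-high monocytes by flow cytometry, backed by a ketone reading from the same bleed. These cells fall markedly within about four hours of fasting in the active phase, while ketones confirm the metabolic response.

Collect 20 to 30 µL of tail or saphenous blood into EDTA. Stain for CD45, CD11b, CD115, Ly6C and Ly6G, using a lyse/no-wash protocol with counting beads, since percentages mislead when lymphocytes also fall. Keep samples cold to preserve CD115. A handheld beta-hydroxybutyrate meter needs another 1 to 2 µL, and readings typically rise from below 0.5 mM to around 1 mM or more overnight.

Other options suit particular circumstances:

- Ketones plus body weight are better if infection or treatment alters monocytes, or if monocytes are your study outcome.
- Glucose is convenient for short fasts, although handling stress raises it.
- Leukocyte qPCR is worthwhile if you need transcriptional evidence, but RNA yields are low. In mouse mononuclear cells after a 24-hour fast, look for lower Srebf1, Insig1 and Scd1, since human markers such as Cpt1a and Plin2 may not rise. This varies between labs, so check it in your pilot.

Pilot this with about six fed and six fasted mice, bled at the same time of day because counts are strongly circadian. Start the fast in a clean cage with water and inedible bedding, and sample before returning food, as monocytes rebound quickly.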